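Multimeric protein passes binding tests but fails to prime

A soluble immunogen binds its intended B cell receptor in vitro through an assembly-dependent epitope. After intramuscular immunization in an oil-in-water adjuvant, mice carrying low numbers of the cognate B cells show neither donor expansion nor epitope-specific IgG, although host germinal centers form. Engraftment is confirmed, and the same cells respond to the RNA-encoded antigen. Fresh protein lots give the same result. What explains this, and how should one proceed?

Most likely the epitope is not reaching B cells in an effective form by this route. Either the multimer comes apart in adjuvant or tissue, or it stays intact but has too little avidity and persistence to recruit rare precursors. RNA can bypass both by supplying fresh antigen for days, especially if membrane-anchored. Host germinal centers do not prove integrity, because dissociated subunits are immunogenic too.

Test the route first, since a soluble multimer that barely primes from muscle may work intraperitoneally. This depends on the formulation, so give the same dose and adjuvant by both routes, with an RNA control. Read spleen after intraperitoneal dosing and draining nodes after intramuscular dosing at days 8 to 10, plus epitope-specific IgG. If only intraperitoneal dosing works, use it, unless intramuscular performance is your goal.

Meanwhile, test stability. Incubate the protein at its injection concentration in buffer, adjuvant and serum for 1 and 24 hours at 37°C. Compare binding of the cognate antibody and an assembly-independent antibody by capture ELISA, since direct coating can itself disrupt multimers.

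If only adjuvant destroys the epitope, screen a saponin or aqueous CpG formulation and mix gently just before dosing. If warmth or serum does, add intersubunit disulfides or a stronger oligomerization domain, and check for proteolysis by western blot.

If the epitope survives but both routes fail, display the protein on a nanoparticle, or give 10 to 20 µg in escalating doses over two weeks. Include an intraperitoneal group with tenfold more precursors. Rescue in that group points to a recruitment threshold.

Should protein still fail, prime with RNA and test it as a boost.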